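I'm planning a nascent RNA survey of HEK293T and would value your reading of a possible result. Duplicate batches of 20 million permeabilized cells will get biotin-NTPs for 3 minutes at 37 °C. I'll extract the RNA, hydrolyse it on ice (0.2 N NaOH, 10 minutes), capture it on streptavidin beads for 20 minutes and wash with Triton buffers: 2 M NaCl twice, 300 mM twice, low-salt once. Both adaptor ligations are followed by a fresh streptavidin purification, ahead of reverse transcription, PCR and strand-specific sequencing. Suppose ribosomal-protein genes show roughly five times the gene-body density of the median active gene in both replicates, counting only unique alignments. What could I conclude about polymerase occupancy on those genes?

The main competitor to nascent signal on these genes is their abundant mature mRNA. Roughly a few thousand messages per gene per cell, each broken into several fragments, stand against perhaps ten engaged polymerases, giving around a thousandfold excess of unlabelled pieces. One capture might leave a troublesome background, but there are three. Even 1% carryover per round compounds to one in a million, leaving contamination near 0.1% of signal. Producing a fivefold excess would require roughly 15% carryover every round, which is implausible with these washes.

Capacity is also comfortable. Twenty million cells with roughly 100,000 engaged polymerases each yield a few picomoles of labelled RNA, against hundreds of picomoles of sites in a typical bead aliquot. Residual free biotin-NTP could reduce yield, but would not favour particular genes. Incorporating biotinylated nucleotides stalls polymerase within one or a few bases, so three minutes marks each enzyme about where it stood.

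Ribosomal-protein genes have many processed pseudogenes, and unique alignment will discard some exonic reads. Most of each gene body is intronic, however, so this loss should be modest and would lower the apparent density.

The result therefore supports roughly five times as many engaged, elongation-competent polymerases per kilobase on ribosomal-protein gene bodies as on the median active gene, using the usual windows that exclude the promoter pause. This is relative occupancy averaged over cells. It corresponds to fivefold greater transcript production only if elongation speeds are similar.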